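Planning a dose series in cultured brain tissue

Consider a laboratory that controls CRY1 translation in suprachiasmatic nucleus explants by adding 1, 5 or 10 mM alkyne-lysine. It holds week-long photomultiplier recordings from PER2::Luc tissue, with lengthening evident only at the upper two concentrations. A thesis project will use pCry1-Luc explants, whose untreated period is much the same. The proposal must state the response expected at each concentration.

The double colon in PER2::Luc signals a protein fusion, and the protein concerned is a binding partner of CRY1. This reporter is thus part of the machinery being perturbed. In pCry1-Luc tissue, PER2 is native, and added CRY1 tends to slow the clock more. Matching baselines offer no reassurance, because they do not measure sensitivity.

To form a working prediction, add 0.7–1 h to each PER2::Luc response. At 5 and 10 mM, this amounts to as much as a doubling. At 1 mM, it turns an apparent null into lengthening of close to an hour, which simple scaling would miss. The proposal should therefore retain 1 mM and size that group for a cautious effect of about 0.6 h. It should also allow roughly 25% more explants at 10 mM, where stronger damping can prevent period fitting.

These allowances have narrow support, and altered PER2–CRY1 binding is only a possible explanation. Check them by running both genotypes with a single virus preparation, and recalibrate for any other tissue or manipulation.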